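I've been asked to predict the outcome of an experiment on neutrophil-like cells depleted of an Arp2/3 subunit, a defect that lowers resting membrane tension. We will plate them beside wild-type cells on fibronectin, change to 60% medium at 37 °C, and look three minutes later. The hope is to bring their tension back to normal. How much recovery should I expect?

It's tempting to think that the slackest cells have the most to gain. But the plan uses inflation to tighten a surface that has extra material stowed in it. As long as that material comes out easily, the load can stay near its starting value, however low that was.

What matters, then, is demand against supply. At 60% strength, volume should grow by no more than about 1.7-fold, requiring some 40% more area. Neutrophils carry roughly 100% extra, though I don't know the figure for this line. If I assumed recovery, I could end up describing cells as mechanically normal when they were as slack as before.

I'll predict no recovery, with an after-to-before force ratio near 1.0 in both lines. Mild swelling can fail to raise tether force even when it starts low, probably because folds feed out membrane at nearly constant tension.

Since other groups' results are mixed, I need to test that. I'll pull tethers from each cell before the change and at three minutes, measure volume at the same times, and include an isotonic sham. A 20% force increase would matter to us, being 44% in apparent tension at constant bending rigidity, so I'll collect enough pairs to distinguish that from no change.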